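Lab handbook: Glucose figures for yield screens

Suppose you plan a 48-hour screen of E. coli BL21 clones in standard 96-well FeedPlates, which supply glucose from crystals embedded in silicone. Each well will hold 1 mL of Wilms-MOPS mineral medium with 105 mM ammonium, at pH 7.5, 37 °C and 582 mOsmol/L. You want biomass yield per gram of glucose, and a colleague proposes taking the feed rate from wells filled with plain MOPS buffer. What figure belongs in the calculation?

Use a rate measured in the complete medium. In these plates, with cell-free Wilms-MOPS at pH 7.5 and 37 °C, ammonium above about 20 mM roughly halves measurable glucose delivery. An ammonium-free calibration therefore overstates it about twofold.

1. Fill wells with 1 mL of complete, cell-free medium containing 0.2 g/L sodium azide, which is toxic. This stops contaminants from consuming glucose.
2. Shake at 37 °C and assay three separate wells per time point across the 48 hours, because wells vary by about 10%. Weigh to correct for evaporation, which concentrates the samples.
3. Fit m = v × t + m0, where m is glucose mass per well, v is rate and t is time. The intercept m0 captures the initial burst. Fit and predict only below 13 mg, since release saturates there.
4. Adjust if conditions change, because warmth, lower osmolality and pH below 6.5 speed release. Use m = v_ref × Π(v_i/v_ref) × t + m0, with v_ref = 0.0933 mg/h and m0 = 0.901 mg. Each v_i is the rate measured with one factor changed from the screen's conditions, and Π multiplies the ratios. Errors average under 10%, but measure acidic, ammonium-free media directly.
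5. Reserve those constants and corrections for standard plates in Wilms-type medium. The "high release ++" silicone has a larger burst and barely responds to ammonium, pH or osmolality in Wilms-MOPS.
6. In the cultures, look for near-zero residual glucose and a low oxygen transfer plateau after initial growth, which confirm glucose limitation. If cultures fall below pH 6.5, produce ammonium or deplete it below 20 mM, calibrate at both starting and final conditions, since delivery can shift.

A new student asks, "So can I count on that being what my cells actually eat?"

No, it has not been established that calibrated delivery equals consumption. Use the complete-medium calibration, and report yields per gram of measurable glucose delivered.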